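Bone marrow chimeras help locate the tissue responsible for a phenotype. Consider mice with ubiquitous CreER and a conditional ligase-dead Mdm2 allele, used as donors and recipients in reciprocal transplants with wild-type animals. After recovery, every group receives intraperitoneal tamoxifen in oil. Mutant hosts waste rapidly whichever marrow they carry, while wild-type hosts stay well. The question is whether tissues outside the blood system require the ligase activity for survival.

This design identifies where a vulnerability lies, but cannot show that it would be fatal without provocation. Only mutant hosts have intestinal epithelium primed for p53 activation, and every animal receives an oily injection beside that tissue. Severe gut injury can therefore track host genotype perfectly while still depending on how the drug was given.

Add delivery route as a factor, under an approved protocol. Begin with a few untransplanted mutants and Cre-positive wild-type littermates heavier than 20 g. Administer 3 mg of tamoxifen followed by three daily 2 mg doses, either intraperitoneally or subcutaneously. Track weight daily, and compare gut sections, p53 staining and allele-specific PCR on days 5 and 10, or at humane endpoints. Good health after subcutaneous dosing, with equivalent switching, shows that the genotype alone does not explain the wasting.

Next, pilot subcutaneous induction in chimeras, measuring recombination again at termination. This separate check matters because experience with the route effect is narrow, and previous irradiation may itself alter tolerance.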